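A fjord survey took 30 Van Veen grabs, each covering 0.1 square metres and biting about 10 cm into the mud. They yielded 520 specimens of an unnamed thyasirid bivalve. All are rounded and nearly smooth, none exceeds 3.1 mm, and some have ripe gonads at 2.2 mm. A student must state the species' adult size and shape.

The usual approach is to call the species minute and rounded, but every grab shares the same shallow bite and small footprint, so all could miss larger animals.

**1. Don't ripe gonads show that growth has finished?**

No. Bivalves can keep growing after maturity, and thyasirids may become more angular, with a stronger posterior sulcus. Plot proportions against length to see whether shape is still changing.

**2. What could these grabs miss?**

Finding none in area A gives a 95% upper density limit of about 3/A, here one large animal per square metre. Patchiness weakens that limit, and it says nothing about mud below 10 cm.

**3. What should the student do?**

Above all, search deep-digging, large-volume samples, such as archived mud-filled trawls. Match any larger shells by prodissoconch (larval shell) or DNA. Evidence for missed adults is sparse, and finding the same ceiling there would support small size. Without such samples, write: "To 3.1 mm in the material examined, ripe at 2.2 mm. Larger individuals may have escaped the grabs, so full-grown size and form are unconfirmed."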